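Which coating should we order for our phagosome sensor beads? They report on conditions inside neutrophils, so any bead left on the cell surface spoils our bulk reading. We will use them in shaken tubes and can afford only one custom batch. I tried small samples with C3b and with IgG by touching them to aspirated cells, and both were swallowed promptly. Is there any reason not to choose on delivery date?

Yes, because touching beads to aspirated cells shows how engulfment proceeds but can exaggerate how often it happens. In shaken tubes, expect more bound C3b beads to remain outside.

Before ordering, shake cells with fluorescent test beads at matched, subsaturating coatings. Chill, split, and add an external quencher to one portion. Choose the coating with the higher internalized fraction, (Q/U − r)/(1 − r), where Q/U is quenched over unquenched mean neutrophil fluorescence after background subtraction, and r is the free-bead equivalent. Include all neutrophils, and avoid percent positive, which overlooks surface beads whenever one is inside.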